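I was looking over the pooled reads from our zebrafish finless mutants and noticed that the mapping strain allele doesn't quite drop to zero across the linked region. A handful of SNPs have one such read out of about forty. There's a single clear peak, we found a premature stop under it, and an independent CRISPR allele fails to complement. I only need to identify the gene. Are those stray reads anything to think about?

No, they're nothing to worry about. One read in forty is what you'd expect from an occasional missorted sibling, sequencing error or mismapped read, or from real recombinants toward the edges of the region. A single peak, a premature stop and failure to complement with an independent allele identify the gene.

If you haven't already, confirm the stop by Sanger sequencing in a few individual mutants and siblings, which also gives you a genotyping assay for keeping the line. Then go ahead and write it up.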